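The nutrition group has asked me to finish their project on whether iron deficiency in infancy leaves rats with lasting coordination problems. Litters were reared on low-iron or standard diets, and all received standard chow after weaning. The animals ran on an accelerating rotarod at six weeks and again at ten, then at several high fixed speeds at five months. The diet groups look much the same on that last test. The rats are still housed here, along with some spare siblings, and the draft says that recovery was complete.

Before I accept "complete", I have to deal with those two earlier rounds. Staying on a rod takes both coordination and technique, and the deprived rats may have learned enough technique to cover a lasting impairment. The protocol changed, but skill can transfer. Both groups had equal practice, but their gains could be unequal. High speeds don't settle it, and I can't assume that the intervening months erased anything.

First, I'll reconstruct each rat's motor testing history, with ages and trial counts, treating every accelerating run as training.

Second, and most valuable, I'll find out whether the spare siblings are untested. If enough are, from both diets, they will do the fixed-speed protocol before any other motor task, as near five months as possible.

Third, if I have only experienced rats, I'll give them a rod that reverses direction rapidly. I'll repeat the fixed speeds that same week, or I could confuse a decline with age for a deficit exposed by the new task.

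Fourth, I'll plot everything by trial and sex, including the early rounds. A brief impairment could disappear in an average.

Fifth, I'll compare outcomes. A diet effect restricted to untested siblings or to reversals would suggest compensation, although reversals are harder as well as newer. Normal performance there too would support recovery. For a direct answer, I'd randomise littermates within each diet to training or none, test them at one age, and estimate the interaction between diet and experience, allowing for litter.

I shouldn't overstate this. The evidence for masking is slim and comes from mutant mice, and these rats may really be fine. For now, I'm changing the draft to read: "Among rats with earlier accelerating rotarod experience, fixed-speed latencies showed no detectable effect of diet; an impairment offset by practice has not been ruled out."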